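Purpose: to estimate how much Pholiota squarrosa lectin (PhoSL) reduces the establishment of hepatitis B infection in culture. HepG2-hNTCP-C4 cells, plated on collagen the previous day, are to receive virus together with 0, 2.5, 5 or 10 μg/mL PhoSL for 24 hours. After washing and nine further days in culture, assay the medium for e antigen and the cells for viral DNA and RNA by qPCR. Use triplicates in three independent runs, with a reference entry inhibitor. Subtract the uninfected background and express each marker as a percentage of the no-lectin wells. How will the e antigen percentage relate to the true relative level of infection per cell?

Because e antigen is measured per well, it reflects cell number as well as infection per cell, so I would first ask what else PhoSL does to the monolayer. It binds core-fucosylated glycans, including those on adhesion and growth factor receptors, and could conceivably loosen cells or slow their growth. To mimic a halving of infection, though, it would have to leave about half as many cells. This small lectin meets cells already attached to collagen for only one day, followed by nine days in which the cultures tend towards the same confluent density. A lasting deficit of that size is unlikely.

Leftover lectin could in principle disturb the immunoassay by binding antibody glycans. However, washing and routine medium changes should leave very little, and e antigen is not N-glycosylated, so PhoSL has no obvious way to mask it or trap it on the cells.

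The inoculum can also carry e antigen and cross-reacting core protein, which might linger on cells or collagen and would not be removed by subtracting uninfected wells. After washing and refeeding, that residue should be small beside newly secreted antigen, mattering mainly near complete inhibition. Your entry inhibitor wells will put an upper limit on it.

I would expect the e antigen percentage to track the true relative infection per cell approximately one to one. A reading of 40% means about 40% of the control level, averaged over the cells, and viral RNA and DNA normalized to cellular references should broadly agree.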